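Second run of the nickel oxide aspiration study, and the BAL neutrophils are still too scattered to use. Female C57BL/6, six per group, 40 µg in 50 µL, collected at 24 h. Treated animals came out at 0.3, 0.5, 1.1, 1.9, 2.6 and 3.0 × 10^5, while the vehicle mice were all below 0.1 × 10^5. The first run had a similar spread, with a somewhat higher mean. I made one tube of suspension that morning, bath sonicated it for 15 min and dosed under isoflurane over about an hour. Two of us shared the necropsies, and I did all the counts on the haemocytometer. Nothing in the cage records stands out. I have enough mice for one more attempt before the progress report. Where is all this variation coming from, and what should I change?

My best bet is that the suspension settled. Nickel oxide is dense and agglomerates quickly in saline, so one tube used over an hour can give very different doses. Plot neutrophils against dosing order for both runs. A trend would support this, although irregular mixing can produce scatter without one.

Next time, sonicate the stock in sterile water, then dilute into dispersion medium (PBS with 0.6 mg/mL mouse albumin and 0.01 mg/mL DPPC), using the same medium for controls. Make one aliquot per mouse, sonicate it for a minute or two just before use, and pipette it up and down as you load. Rehearse without mice first, dispensing mock doses at 0, 30 and 60 minutes by both methods and comparing turbidity. Aim for agreement within about 10%.

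The next suspect is partial swallowing, which happens when mice are too light. Have one person dose, holding the tongue forward and covering the nostrils until the liquid has gone and the mouse has taken several more breaths. Your existing cytospins may help, since few particle-laden macrophages in the low responders would point to underdosing from either cause. If you can spare two mice, dose them with Evans blue and immediately compare lungs and stomach. If much is swallowed, have someone experienced dose by intratracheal instillation.

Lavage is the third possibility, so sort the results by operator and recovered volume. Low macrophage numbers alongside low neutrophils suggest poor recovery, especially if the neutrophil percentages are fairly consistent. Have one person do every lavage, using three 0.8 mL washes and aiming for 80% return. Counting error is unlikely to explain a tenfold range.

Keep the dose and timing, use eight to ten treated mice if possible, and freeze the lungs and some unspun lavage so that nickel analysis can explain any outliers. For the report, you already have a result: every treated mouse exceeded every control.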